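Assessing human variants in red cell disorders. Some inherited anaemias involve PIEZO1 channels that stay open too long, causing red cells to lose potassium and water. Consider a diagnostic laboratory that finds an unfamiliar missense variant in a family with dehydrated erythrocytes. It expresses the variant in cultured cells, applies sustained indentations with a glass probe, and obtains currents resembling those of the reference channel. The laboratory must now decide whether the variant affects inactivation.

The customary analysis fits an exponential to the decay and treats a normal time constant as normal inactivation. Its weakness is that constant indentation does not supply constant force. Viscoelastic relaxation unloads the channels, which probably deactivate whether or not they can inactivate properly. A harmful variant may thus be overlooked.

Every variant, including apparent negatives, should therefore undergo cell-attached pressure clamp. The resting potential is zeroed with high potassium and the patch held at −60 mV. Graded 500 ms suction steps define the activation curve, and the ratio of peak to remaining current is averaged at three pressures near its plateau. A ratio below that of matched reference channels suggests defective inactivation.

Availability provides the confirmation. A −60 mmHg test is given once from rest and once immediately following 500 ms at −20 mmHg. Deactivated channels answer the second test, while inactivated channels largely do not. Inactivation is classed as normal only when both measurements agree with the reference.

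Evidence varies among laboratories, and each should check its own assays by running a known slow variant through both.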